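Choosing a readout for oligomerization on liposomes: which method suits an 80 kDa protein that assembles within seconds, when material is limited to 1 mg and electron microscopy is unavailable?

I would use FRET between separately labeled donor and acceptor pools of the protein. It follows assembly in real time, and your 1 mg (12.5 nmol) allows about 100 reactions of 120 µL at 0.5 µM, even if labeling loses half.

1. Label about 150 µg each with Alexa Fluor 488 and 594, ideally at a single exposed cysteine. Remove free dye and check activity.
2. Mix the pools, then add liposomes at 100 to 200 µM lipid while recording donor quenching and acceptor emission. Use stopped-flow if assembly finishes within about ten seconds, allowing extra material for priming. Otherwise, inject into a stirred cuvette.
3. Include donor-only, acceptor-only and liposome-free samples, plus a liposome blank for scattering.
4. Raise the lipid concentration five- to tenfold at fixed protein. Crowding alone produces FRET on membranes, but that signal falls with surface dilution, whereas stable oligomers persist. A mutant that binds without assembling is an even better control.

If labeling damages the protein, use a short crosslinking pulse followed by SDS-PAGE, which takes a few micrograms per lane but gives only a snapshot. If you need subunit counts, consider mass photometry on a supported bilayer. Co-sedimentation and light scattering alone cannot cleanly distinguish assembly from binding.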